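A stray cell perched on a cultured epithelial sheet meets a dose from above before its neighbors do. If it lights up with the delivered reporter, a flattened photograph records delivery to the sheet, although a side view shows otherwise. Rare positives are easily supplied by bystanders that an instrument cannot separate from the target.

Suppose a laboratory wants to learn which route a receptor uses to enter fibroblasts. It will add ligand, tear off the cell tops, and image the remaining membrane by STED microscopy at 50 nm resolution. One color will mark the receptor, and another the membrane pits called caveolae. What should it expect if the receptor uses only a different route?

This plan, too, assigns an address from overlapping light, which lets close neighbors inflate the count. Caveolae take the place of the sheet, and the bystanders are receptors in clathrin-coated pits, a separate entrance that often lies alongside. Such receptors could overlap caveolae more often than chance, suggesting the wrong route. Neither scrambled coordinates nor an evenly spread membrane label would reveal the error.

These neighbors lie side by side, so the solution is a third color, marking clathrin in the same sample. Overlap with about 20% of caveolae can come from either a true partner or a clathrin protein. The laboratory should judge each caveola separately and compare those near clathrin with those beyond roughly 100–150 nm, trying several distances because the rule is untested. A caveolar receptor should appear in the distant group too.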